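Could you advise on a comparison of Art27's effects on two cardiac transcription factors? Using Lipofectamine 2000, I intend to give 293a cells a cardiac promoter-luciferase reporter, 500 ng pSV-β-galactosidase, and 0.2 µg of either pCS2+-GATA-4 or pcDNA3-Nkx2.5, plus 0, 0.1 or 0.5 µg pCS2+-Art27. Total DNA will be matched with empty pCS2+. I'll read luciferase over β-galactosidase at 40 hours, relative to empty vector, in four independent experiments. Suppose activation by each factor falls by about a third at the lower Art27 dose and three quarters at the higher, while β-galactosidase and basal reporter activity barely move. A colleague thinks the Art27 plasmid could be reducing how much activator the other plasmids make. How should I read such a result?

Let's start with what β-galactosidase normalisation was built for: treatments that affect the control plasmid and the other plasmids alike. It assumes that one viral promoter can speak for the rest. Here β-galactosidase runs from SV40, while both activators run from CMV promoters, simian in pCS2+ and human in pcDNA3. Our control therefore tracks delivery and general expression without directly measuring activator supply, so your colleague's question is fair.

Could the Art27 plasmid be competing for transcription factors? We replace it with empty pCS2+, so the CMV promoter load is essentially constant across doses. Could making Art27 exhaust translation or sicken the cells? To remove three quarters of the activation, that burden would have to be severe, and we would expect β-galactosidase and basal luciferase to fall too. Provided both read well above background, their stability argues strongly against it.

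That leaves Art27 protein selectively lowering CMV output or destabilising the activators. Similar curves for both factors would fit this, but they would equally fit a corepressor acting on both. If activation is roughly proportional to activator level, we would need about a fourfold loss of each protein, and more if the reporter is near saturation, while two other promoters are spared. That is possible, but Art27 is a transcriptional cofactor, and nothing here points to such a strong, selective loss.

We should therefore read the result as dose-dependent inhibition of both GATA-4 and Nkx2.5 transactivation, to a similar degree, with reduced activator production the less likely explanation. Blotting for both factors in matched lysates at 0, 0.1 and 0.5 µg Art27 would answer your colleague directly, and I would expect broadly steady levels. The reporter result alone does not show that Art27 binds either factor or behaves this way in cardiomyocytes.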